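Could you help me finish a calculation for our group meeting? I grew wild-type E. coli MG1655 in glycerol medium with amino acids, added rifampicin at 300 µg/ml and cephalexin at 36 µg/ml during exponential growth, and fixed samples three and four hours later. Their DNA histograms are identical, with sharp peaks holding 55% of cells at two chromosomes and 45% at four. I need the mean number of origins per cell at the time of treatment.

Final chromosome number equals the starting origin number when initiation and division stop promptly and every fork finishes. The count can be inflated with chloramphenicol, which lets initiation continue longer, although labs disagree and anyone using it should check against rifampicin on a split culture. You used rifampicin plus cephalexin in wild-type cells, so that concern does not apply. Your sharp, unchanging peaks also show that replication finished. Go ahead with the ordinary weighted mean: 2 × 0.55 + 4 × 0.45 = 2.9. Report 2.9 origins per cell, measured by rifampicin and cephalexin runout.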